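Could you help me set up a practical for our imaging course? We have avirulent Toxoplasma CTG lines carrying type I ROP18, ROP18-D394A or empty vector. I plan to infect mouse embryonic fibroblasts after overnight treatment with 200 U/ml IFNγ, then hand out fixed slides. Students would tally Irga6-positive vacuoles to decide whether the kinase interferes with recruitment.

Prepare the main slides at 0.3 U/ml IFNγ, with a companion set at 200 U/ml. ROP18 lowers Irga6 on CTG vacuoles in these cells, but this shows only below roughly 3 U/ml, so your original slides would lead the class to the wrong answer.

For each line and dose, have students measure the brightness of about 40 vacuoles as well as tallying positives. A tally treats a badly depleted coat as though it were intact. Ask them to draw their conclusion from the low-dose intensities, comparing active kinase with both controls.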